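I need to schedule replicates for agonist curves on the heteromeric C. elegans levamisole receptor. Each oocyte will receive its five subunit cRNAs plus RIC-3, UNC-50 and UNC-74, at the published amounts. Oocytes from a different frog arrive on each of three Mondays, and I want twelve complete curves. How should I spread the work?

Variation between frogs is the obvious concern, but three independent deliveries let me sample it.

My schedule also relies on several helpers working together, and things that are useful separately can conflict when combined. With a silent homomeric receptor, an improvised pool can erase the current that one member would give, probably by upsetting assembly. If that applied here, I'd have to spend the first delivery adding candidates to RIC-3 singly.

That risk belongs to combinations whose joint effect is unknown, though. RIC-3, UNC-50 and UNC-74 are the established set for this very receptor, and I'm changing neither members nor amounts.

I'll inject the full mixture every Monday, with spare oocytes to cover losses, and collect four curves per batch at the same interval after injection.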